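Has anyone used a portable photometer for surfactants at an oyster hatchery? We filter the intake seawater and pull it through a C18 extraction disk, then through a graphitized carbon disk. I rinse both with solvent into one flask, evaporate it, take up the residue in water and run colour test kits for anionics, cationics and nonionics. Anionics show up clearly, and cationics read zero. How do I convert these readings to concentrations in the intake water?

Repeat the extraction with a flask for each disk, because that zero may be false. Your shared flask mixes the anionics caught by C18 with the cationics caught by carbon, and anionics can stop cationics from registering with the dye. If your nonionic kit uses cobalt thiocyanate, cationics can also push it upwards.

Use all three kits on each extract and subtract blanks. Then, for each class, total concentration times extract volume across both flasks and divide by the seawater volume. Kits may differ, so confirm that a known cationic addition shows up in each extract.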